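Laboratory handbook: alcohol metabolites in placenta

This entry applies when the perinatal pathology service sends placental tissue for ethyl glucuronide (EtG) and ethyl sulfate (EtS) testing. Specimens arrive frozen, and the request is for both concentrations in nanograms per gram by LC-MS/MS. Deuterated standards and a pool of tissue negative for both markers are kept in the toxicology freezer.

Use a staged elution from 100 mg aminopropyl silica. Methanol with 5% ammonium hydroxide recovers standards well but can release matrix alongside them, and methanol with 5% formic acid can release impurities with EtG. These conditions come from meconium and need optimizing for placenta.

1. Make solutions fresh, by volume, because ammonia and formic acid evaporate.
2. Homogenize 200 mg tissue with deuterated standards in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. Skimping on acetonitrile can cost about half the recovery.
3. Condition the cartridge with 1 mL methanol and then 1 mL of 1% aqueous formic acid. Load the supernatant, wash with 1 mL methanol and dry under vacuum for 3 minutes.
4. Collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/**acetonitrile**. Never substitute methanol, because the solvent is what keeps EtG and impurities bound.
5. Wash to waste with 1 mL of **1% formic acid in methanol**, then 1 mL methanol, and dry for 3 minutes. This acid strength is meant to remove impurities while sparing EtG, a behavior established only after the ammonia step.
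6. Collect EtG in a second vial with 1 mL of **3% formic acid in methanol**, which is strong enough to release it.
7. Evaporate each vial under nitrogen at 50 °C. Pooling them wet creates ammonium formate and suppresses the signal.
8. Dissolve the residues in 100 µL of 0.1% aqueous formic acid, combining them if one injection is wanted.

Before reporting cases, assay every fraction from spiked placenta, since pure standards cannot reveal interferences. If EtG escapes in step 5, reduce the acid strength or volume. Calculate the matrix effect as 100 × (B/A − 1), where B is the response in blank extract spiked after cleanup and A is the response in solvent. Calibrate in placenta, because effects beyond ±20% may persist.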